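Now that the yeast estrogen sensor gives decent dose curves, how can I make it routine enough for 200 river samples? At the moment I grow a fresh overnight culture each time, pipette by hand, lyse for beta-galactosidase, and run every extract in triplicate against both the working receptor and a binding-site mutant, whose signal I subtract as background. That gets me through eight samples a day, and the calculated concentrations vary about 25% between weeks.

I'd switch to frozen single-use yeast and stop running the mutant for every extract. A binding-site mutant can have its own basal activity, so subtracting it may add both bias and noise.

1. Recalculate a few old runs using solvent blanks on the working receptor as background. If results hold, reserve the mutant for suspicious positives.
2. Freeze one large batch in 15% glycerol at −80 °C, and fix the recovery time, starting OD and incubation.
3. Run four dilutions of each extract in single wells, using a multichannel. Sixteen samples then fit on a plate with duplicate standards, blanks and controls, and dilutions reveal interference that triplicates miss.
4. Read OD600 to flag toxicity, then add a combined lysis and CPRG reagent in one step.
5. Calculate estradiol equivalents from each plate's own four-parameter curve, using responses between roughly 20 and 80%.
6. Include an aliquoted reference extract on every plate, and repeat plates where it drifts more than about 20%. Add an extraction blank and spike to each batch.

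Two or three plates a day should cover all 200 in about two weeks, including repeats. First compare old and new methods on eight extracts. Your 25% is fairly ordinary for a cell bioassay, so 15 to 20% would be a good result. A luciferase reporter is worth building only if this becomes ongoing monitoring.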